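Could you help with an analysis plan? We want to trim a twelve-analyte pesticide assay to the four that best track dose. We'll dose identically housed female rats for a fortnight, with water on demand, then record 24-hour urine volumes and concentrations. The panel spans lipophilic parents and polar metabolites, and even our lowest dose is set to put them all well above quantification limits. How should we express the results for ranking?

Non-detects often spoil such rankings, but your choice of doses should spare you those.

The less obvious issue is that you'll have a second measurement available for normalising samples that are already quite comparable. Normalising pays when the thing it tracks drives much of the spread. Otherwise it passes its own fluctuations into the answer, and it needn't harm every readout equally.

For you, that measurement is volume. Identical housing and collection over a whole day probably leave little dilution to remove, while incomplete recovery of urine makes volume noisy. Lipophilic compounds may also keep much the same concentration whatever the flow. Converting everything could thus push a good parent compound down the list and out of your assay.

Rank on concentration to begin with. Amount excreted can correlate less well with dose for the majority of a mixed panel. The evidence is slim, but even polar metabolites may pick up just 0.01 to 0.06 in R², or drop, so don't read a middling fit as dilution waiting to be corrected.

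Check whether volume changes with dose. Then, for each analyte, centre log concentration and log volume on their dose-group means and regress the former on the latter. Pure dilution gives −1, and multiplication reduces log-scale scatter only below −0.5. Let an analyte compete as an amount only if a within-group bootstrap also shows a convincing rise in R².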